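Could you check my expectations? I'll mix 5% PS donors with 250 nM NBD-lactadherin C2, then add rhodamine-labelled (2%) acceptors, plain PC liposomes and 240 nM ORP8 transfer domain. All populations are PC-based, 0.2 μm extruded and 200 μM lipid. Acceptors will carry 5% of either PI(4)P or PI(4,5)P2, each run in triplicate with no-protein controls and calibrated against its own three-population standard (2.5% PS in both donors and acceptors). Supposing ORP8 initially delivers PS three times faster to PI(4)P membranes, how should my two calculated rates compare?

Your calculation depends on how the sensor divides between quenching acceptors and everything else, so I would first consider the plain PC liposomes. They add scatter and could bind a little sensor, but they are present at the same size and concentration in each sample and its standard. Constant background drops out of the fluorescence differences, and common attenuation cancels in their ratio. Lactadherin C2 also binds PC far more weakly than PS, with about 5 μM accessible PS available for 250 nM sensor.

Those liposomes could receive some PS, whereas your standards put none there. However, sensor on them remains unquenched, just as on donors, so that PS is not counted as delivery to acceptors. Early on, diversion should also barely deplete the donors.

The difference that need not cancel completely is the greater charge of PI(4,5)P2, which might strengthen sensor binding to those acceptors. Separate standards correct the endpoint but not curvature along the way. In a simple partition model, a 20% affinity advantage inflates the initial rate by about 10%, turning a ratio of 3 into roughly 2.7. Hiding the difference would take about a fivefold advantage, which is unlikely for a sensor that chiefly recognises the PS headgroup.

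You should therefore calculate an initial rate about three times higher with PI(4)P acceptors than with PI(4,5)P2 acceptors. Keep the matching phosphoinositide in each standard, subtract the no-protein drift and fit the early linear portion.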